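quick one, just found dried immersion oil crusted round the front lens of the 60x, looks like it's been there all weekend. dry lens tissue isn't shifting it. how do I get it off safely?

Soften it with solvent, and stop the dry wiping, which can scratch the coating. A weekend's oil is very unlikely to have done any harm.

Wet a folded piece of lens tissue with the manufacturer's recommended cleaner, or pure isopropanol or ethanol, which suit most objectives. It should be damp without dripping. Hold it against the crust for 20 to 30 seconds, then wipe lightly from the centre outwards. Use fresh tissue for each pass and expect several rounds. For the rim, use a lint-free swab moistened the same way.

If it won't budge, leave a drop of the same immersion oil on it for five to ten minutes, blot, and repeat with solvent. A white or crystalline crust is probably dried medium or buffer, which needs distilled water first. Don't scrape it, immerse the objective or use acetone, which can attack cement and plastics. Anything that survives all this could be mountant or nail varnish, so hand it over to whoever looks after the scope.

Finish by checking under a torch for smears and imaging a familiar slide. Any haze usually just means one more pass. If the microscope is inverted, check that oil hasn't run down the barrel too.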